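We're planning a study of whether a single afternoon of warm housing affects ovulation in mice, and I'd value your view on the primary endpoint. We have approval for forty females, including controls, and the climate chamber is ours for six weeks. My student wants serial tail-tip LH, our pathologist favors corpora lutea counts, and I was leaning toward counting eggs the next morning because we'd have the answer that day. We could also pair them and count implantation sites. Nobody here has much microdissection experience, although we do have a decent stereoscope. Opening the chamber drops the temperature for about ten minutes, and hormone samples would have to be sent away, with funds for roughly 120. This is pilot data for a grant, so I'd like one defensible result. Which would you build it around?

I'd build it around fresh corpora lutea, counted blind by your pathologist. Egg counts are quicker, but in inexperienced hands a failed dissection looks just like failed ovulation, whereas slides can be rechecked.

Smear for two cycles, then randomize females on the morning of proestrus, twenty per group, running handling-matched controls on each exposure day. Collect the next morning and fix both ovaries with the oviducts attached, so serial sections can also show eggs and their position along the whole oviduct. An occasional stressed mouse has eggs beyond the ampulla by then, apparently from early ovulation, though warmth may not have this effect. Agree beforehand how to distinguish new corpora lutea from older ones, and check this on the first few controls.

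Make the proportion ovulating your primary result, with the count per female secondary. Twenty per group gives about 80 percent power for a fall from 90 to 45 percent, so subtler effects may be missed.

Egg counts become the better choice if someone can first demonstrate reliable recovery from surplus animals, including teasing open the entire oviduct whenever the ampulla is flat or empty. I'd save LH for the grant, because sampling would repeatedly cool the chamber and three samples per mouse could easily miss the surge. Implantation sites add variation from mating, fertilization and embryo survival.

Log the temperature inside a cage, and freeze terminal serum in case you want hormones later. Report any deficit as failure to ovulate by the expected morning, since one time point can't separate a block from a delay.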